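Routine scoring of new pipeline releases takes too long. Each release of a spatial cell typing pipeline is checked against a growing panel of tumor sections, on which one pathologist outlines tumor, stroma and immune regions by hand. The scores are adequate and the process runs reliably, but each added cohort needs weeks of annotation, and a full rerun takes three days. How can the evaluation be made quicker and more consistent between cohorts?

I would stop tying routine scoring to new hand outlines. Freeze a small benchmark for every release, and generate reference labels for new cohorts automatically, with the pathologist auditing them.

For the labels, train a tumor, stroma and immune classifier on the H&E outlines you already have, using QuPath or a pretrained pathology encoder with a simple classifier on top. Validate it by holding out whole cohorts. For each new cohort, have the pathologist correct three to five fields of about 1 mm² per section, some random and some where the model is uncertain. That should take days rather than weeks. If your pipeline also uses H&E features, the two may share errors, so derive labels from pan-cytokeratin and CD45 staining on the same or an adjacent section instead. Staining is also better for diffuse immune infiltrates.

For the runtime, choose 12 to 20 sections spanning tumor types, sites and quality, including a few known difficult cases. Profile one run, cache unchanged steps such as registration and segmentation, and process sections in parallel. Replay past releases to confirm that this subset ranks them as the full panel did and catches the same regressions. If it misses any, add the sections that exposed them. Keep the full panel for major releases, which also reveals overfitting to the subset.

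For consistency, write a one-page definition of each class, score at the same spatial resolution everywhere, and exclude about 50 µm on either side of region boundaries. Report each section's change from the previous release, summarized by class and cohort so that large cohorts don't dominate. Version the labels and classifier too, so that a score change can be traced to the pipeline. Having a second pathologist outline about 20 fields once will show how much agreement is realistically achievable. Outlines can omit whole immune infiltrates, penalizing a release that finds them, so before freezing the labels, have that reader also blindly grade strong immune calls outside the immune outlines, shuffled with outlined and random spots.

Start with the subset and caching, since they need no new annotation and could bring routine checks down to hours.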